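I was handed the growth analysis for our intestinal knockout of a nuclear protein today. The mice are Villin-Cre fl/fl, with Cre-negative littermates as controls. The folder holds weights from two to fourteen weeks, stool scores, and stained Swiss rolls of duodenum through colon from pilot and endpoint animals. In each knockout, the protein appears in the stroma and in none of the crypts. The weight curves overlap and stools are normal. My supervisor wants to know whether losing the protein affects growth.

Could normal tissue be carrying these mice? That worry arises when a driver spares crypts. With Lsd1, the patchy constitutive Robine line leaves mice looking well, while full deletion by JAX 021504 causes poor growth and diarrhea. Reports vary between labs, so each cross needs its own staining check.

Ours already has one. Every segment lacks positive crypts, early and late, and the stroma shows that the antibody worked. There are no patches to compensate. I will keep this driver, compare the curves as usual, and report no detectable growth effect, with confidence intervals.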